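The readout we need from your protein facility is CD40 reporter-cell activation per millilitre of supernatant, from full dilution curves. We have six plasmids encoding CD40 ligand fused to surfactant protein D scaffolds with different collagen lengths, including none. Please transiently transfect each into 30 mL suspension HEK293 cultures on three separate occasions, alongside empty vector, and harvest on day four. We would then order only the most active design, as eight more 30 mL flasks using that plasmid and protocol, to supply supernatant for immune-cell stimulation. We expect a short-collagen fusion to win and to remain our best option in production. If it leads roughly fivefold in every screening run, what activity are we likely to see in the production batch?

For the screen to predict production, I need the lead to be real, and I need the later flasks to make the same material under the same conditions.

Picking the best of six can flatter the winner, so I start there. That bias matters when the differences between designs are comparable to the noise between runs. A roughly fivefold lead in each of three separate transfections is very hard to explain by luck, so I expect little shrinkage. Full dilution curves guard against reporter saturation, and empty vector accounts for activity from the conditioned medium itself.

Next I consider what the lead means. Activity per millilitre combines secretion with potency, and collagen length could alter either through folding or multimer assembly. The winner might not be the most potent per molecule. However, the product is supernatant, so the combined measure is the relevant one, and no purification step is planned that could change the ranking.

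Could production itself change the material? A larger vessel could alter aeration, transfection and assembly, but this order is eight more 30 mL cultures with the same plasmid and protocol, including the day-four harvest. Each flask simply repeats the screen. Eight flasks should average out some flask variation, although a shared transfection day could move them all up or down together.

I cannot give an absolute titre before the screen, and reporter units will not directly specify the dose for immune cells. Neither point affects the comparison between batches in the same assay.

I therefore expect roughly 240 mL with about the same activity per millilitre as the winner showed in screening, subject to similar run-to-run variation and still around fivefold above what the runner-up would have supplied. I would run the screen and order the winning design as planned.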